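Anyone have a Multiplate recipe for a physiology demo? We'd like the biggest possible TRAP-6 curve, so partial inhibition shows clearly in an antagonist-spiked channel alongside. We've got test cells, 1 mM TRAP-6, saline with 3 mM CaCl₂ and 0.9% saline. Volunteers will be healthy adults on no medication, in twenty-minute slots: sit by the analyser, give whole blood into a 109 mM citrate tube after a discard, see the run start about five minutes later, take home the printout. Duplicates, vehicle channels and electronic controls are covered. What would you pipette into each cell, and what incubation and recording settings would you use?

The platelets pass through a needle, meet citrate, and about five minutes later are expected to respond at full strength. The discard removes the portion most affected by the puncture, and healthy, unmedicated donors make drug effects unlikely. Citrate lowers free calcium, which weakens aggregation, but the calcium-containing saline partly restores it while ordinarily leaving the sample anticoagulated. Plain saline would give up that advantage.

The short wait is harder to accommodate. Freshly drawn platelets have just experienced shear and an abrupt chemical change, and their responsiveness takes time to settle. Multiplate samples are normally rested for about thirty minutes and tested within three hours. At five minutes, there is a real risk of a smaller, less reproducible curve, leaving less room to display inhibition. Duplicates and vehicle channels would share the same unsettled blood, while electronic controls cannot detect a biological effect. Extra TRAP-6 is an unreliable remedy, since the standard dose is already near maximal and more could overwhelm a competitive antagonist.

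Once rested, the blood needs only the usual recipe. Pipette 300 µL of saline with 3 mM CaCl₂, prewarmed to 37 °C, into each cell, followed by 300 µL of gently inverted blood. Add the antagonist or an equal small volume of vehicle, and incubate with stirring for three minutes at 37 °C. Then add 20 µL of 1 mM TRAP-6, giving about 32 µM, and record for six minutes. Compare areas under the curves on identical axes.

A thirty-minute rest plus nine minutes in the analyser cannot fit inside a twenty-minute visit, although the slots can still be staggered. Draw each volunteer's blood in one slot, leave the capped tube undisturbed at room temperature, and have them return two slots later to watch the run and collect the printout. Use the standard calcium recipe on that schedule, so every sample has rested for at least thirty minutes.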